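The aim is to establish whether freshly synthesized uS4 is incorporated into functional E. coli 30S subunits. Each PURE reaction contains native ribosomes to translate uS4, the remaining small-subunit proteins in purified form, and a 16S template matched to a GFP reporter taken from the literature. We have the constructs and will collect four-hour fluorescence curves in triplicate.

Before attributing fluorescence to assembly, we will measure leak using native ribosomes alone: output from this reporter divided by output from a normal Shine–Dalgarno (SD) reporter. Labs' results conflict, spanning undetectable to roughly 10%, enough to obscure weak new subunits.

If ours leaks, we will try complementing the standard strong SD and the 16S anti-SD. This can reach background, about 2%, and better distinguish new subunits from native ones, but we will retest it locally. New subunits reading the uS4 message is acceptable, provided native ribosomes ignore the reporter.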